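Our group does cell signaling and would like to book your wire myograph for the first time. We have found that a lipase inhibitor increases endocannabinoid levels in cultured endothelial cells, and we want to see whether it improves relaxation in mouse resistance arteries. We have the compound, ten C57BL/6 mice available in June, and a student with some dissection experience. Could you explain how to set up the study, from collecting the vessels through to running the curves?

I would use second-order mesenteric arteries, comparing inhibitor and vehicle in paired segments from each mouse. Allow two mice for practice and piloting, and eight for the study, at one per day.

- Collect the mesentery into ice-cold Krebs, clear the fat without stretching the arteries, and mount four 2 mm segments on 25 or 40 µm wires, sparing the endothelium.
- Equilibrate for 30 minutes at 37 °C with 95% O₂/5% CO₂, then normalize to 90% of the circumference at 100 mmHg.
- Challenge two or three times with 60 mM potassium. After washing, precontract with phenylephrine (1 to 3 µM) and require at least 70% relaxation to 10 µM acetylcholine.
- In the pilot, compare inhibitor alone with vehicle on precontracted segments for the length of a curve, lowering the concentration if it reduces tone. At cell culture concentrations, some lipase inhibitors can relax rat mesenteric arteries by themselves, mimicking improved relaxation. Your compound in mouse vessels may differ.
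- Wash, then incubate for 30 to 60 minutes with your piloted inhibitor concentration or vehicle (0.1% at most), rotating chambers daily.
- Precontract to a matched 70 to 80% of maximum, using U46619 if phenylephrine fades in controls, and add acetylcholine from 1 nM to 10 µM in half-log steps.

Compare pEC50 and maximum relaxation, counting mice as n. Healthy arteries relax almost fully, so a leftward shift is likelier than a larger maximum. Finish with sodium nitroprusside to check smooth muscle sensitivity. Use the second pair for curves to the endocannabinoid your inhibitor protects, which tests the mechanism more directly.

Have your student practice on surplus tissue before June, since mounting damage is the usual beginner's problem.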